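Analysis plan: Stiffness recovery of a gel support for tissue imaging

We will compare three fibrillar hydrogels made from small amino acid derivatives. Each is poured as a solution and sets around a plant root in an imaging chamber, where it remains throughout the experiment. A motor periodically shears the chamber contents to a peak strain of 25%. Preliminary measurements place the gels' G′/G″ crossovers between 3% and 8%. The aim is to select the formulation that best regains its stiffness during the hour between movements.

Choice of strain. Recovery measured at 100% strain or below can be misleading when a fibrillar gel will be spread or otherwise severely deformed. G″ can exceed G′ while much of the network probably survives, so those uses call for tests extending to about 700%. These gels form in the chamber and never experience more than 25%. A conventional test at 100% exceeds both their crossovers and their working strain, and we will proceed with that.

1. We will run an amplitude sweep on each formulation at 1 Hz and the chamber temperature. From these we will select a single probe strain, expected to be 0.01–0.1%, within all three linear regions.
2. We will set a fresh sample between the plates and follow it at the probe strain until G′ is stable. This value is G′₀.
3. We will apply 100% strain for 10 minutes, confirm that G″ exceeds G′, and return to the probe strain for 50 minutes. Each sample will undergo four cycles, and each formulation will be prepared independently three times.
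4. If G′ is still increasing at 50 minutes, we will lengthen the rest equally for all formulations and also record the value at one hour.
5. We will compute recovery for every cycle as 100 × recovered G′ / G′₀, retaining the original baseline so that progressive weakening remains visible.
6. We will examine the sample edge after each run, and confirm any low recovery with roughened plates. If recovery is poor at 100%, we will add a matched run at 25% for all three gels.
7. We will report the mean and range for each cycle, together with the strains, durations, frequency and temperature.

Decision rule. We will select the gel with the highest fourth-cycle recovery within the hour available, using the 25% runs if they were needed. The conclusion will apply to the mild deformation found in the chamber.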